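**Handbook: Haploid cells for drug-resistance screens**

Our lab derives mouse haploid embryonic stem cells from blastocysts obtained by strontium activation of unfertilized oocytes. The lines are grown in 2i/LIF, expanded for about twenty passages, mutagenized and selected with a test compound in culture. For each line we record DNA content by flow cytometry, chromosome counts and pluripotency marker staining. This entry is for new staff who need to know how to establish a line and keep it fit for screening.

Methylation at H19 and the IG-DMR is laid down in the male germline, and cultured stem cells that lose it do not ordinarily regain it. This matters when sperm-derived haploid cells must support semi-cloning. Those lines need LIF with Src and GSK3 inhibitors (a2i) throughout, serum for the outgrowth and first one or two passages, and serum-free N2B27 afterward, because prolonged serum culture erodes the marks.

Our lines come from unfertilized oocytes. They have no paternal genome and therefore no paternal imprints to preserve, so the standard procedure is appropriate.

1. Remove the zona and plate each blastocyst on feeders in the lab's usual derivation medium with 1 µM PD0325901, 3 µM CHIR99021 and 1,000 U/mL LIF. These conditions suppress differentiation while the outgrowth forms.
2. Dissociate outgrowths after about a week and replate each separately. Keeping them apart lets you choose the best independent lines.
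3. Continue in 2i/LIF, passaging every two or three days. Overgrown colonies tend to differentiate.
4. Once there are enough cells, stain with Hoechst 33342 and sort the 1C peak, using a diploid control to set the gates. The 2C peak mixes haploid cells in G2 with diploid cells in G1.
5. Repeat the sort about every four or five passages. Haploid cells spontaneously become diploid, and a second gene copy can mask a recessive mutation.
6. Confirm a count of 20 chromosomes, check pluripotency markers and test for mycoplasma. Abnormal or contaminated cultures can distort drug responses.
7. Freeze early stocks, so that a drifting culture can be replaced.
8. Sort again shortly before mutagenesis, then screen as usual. The haploid fraction at this point largely determines how well recessive mutations will show.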